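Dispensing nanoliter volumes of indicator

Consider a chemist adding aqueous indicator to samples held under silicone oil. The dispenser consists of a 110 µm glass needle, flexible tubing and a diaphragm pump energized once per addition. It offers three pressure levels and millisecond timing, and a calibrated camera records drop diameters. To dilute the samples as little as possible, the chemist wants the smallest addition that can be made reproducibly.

Use the highest pressure with a very short pulse. Gentle pressure seems more delicate, but it needs longer pulses for dependable ejection and roughly doubles the minimum dose, probably because the starting pump takes longer to overcome capillary pressure.

With no restrictor fitted, begin at 10 ms and calculate replicate volumes from diameter as V = πd³/6. Cut the duration in steps of 1–2 ms until delivery becomes irregular, then go back one step. Expect a few tens of nanoliters. This guidance has a narrow experimental basis, so verify the final setting on each instrument.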